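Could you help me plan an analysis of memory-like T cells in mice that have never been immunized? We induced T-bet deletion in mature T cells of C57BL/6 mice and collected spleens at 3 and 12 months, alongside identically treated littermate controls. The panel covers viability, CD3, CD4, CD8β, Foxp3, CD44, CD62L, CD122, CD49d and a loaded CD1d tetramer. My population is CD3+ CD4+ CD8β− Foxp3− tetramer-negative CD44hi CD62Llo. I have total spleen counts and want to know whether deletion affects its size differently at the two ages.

Your existing panel and a standard two-factor analysis will answer this.

A similar design needs more care when the target is virtual memory CD8 cells. Their CD44hi CD122hi CD49dlo gate includes Ly49+ CD8 regulatory cells, which peak in middle age and seem not to require T-bet. That mixture can hide a deletion effect unless it is split by Ly49. Not every lab finds the same pattern, so test it with Ly49 staining if you later study the CD8 compartment.

Your cells are CD4+ and CD8β−, which places those regulatory CD8 cells outside the population from the start. You have no reason to restain or adjust your counts for them. I would proceed in this order.

1. Gate live singlet lymphocytes, followed by CD3+ CD4+ CD8β− cells.
2. Exclude Foxp3+ cells and tetramer-binding NKT cells as planned. Draw the CD44hi CD62Llo gate consistently across all four groups.
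3. Express the population as a fraction of all live splenocytes, and multiply by the live spleen count for that animal.
4. Report its percentage of conventional CD4 cells as well. Showing both measures helps distinguish a change in these cells from a change in the naive pool.
5. Fit a model containing age, genotype and their interaction, with the mouse as the experimental unit. Use log counts if you want to compare fold changes, and account for sex and harvest day where they vary.
6. Confirm that deletion was comparably efficient at both ages, and report the interval between induction and harvest.

The interaction term addresses your question directly. Present it with the knockout-to-control ratio and confidence interval at each age, and interpret the result as an effect on memory-phenotype CD4 cells.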